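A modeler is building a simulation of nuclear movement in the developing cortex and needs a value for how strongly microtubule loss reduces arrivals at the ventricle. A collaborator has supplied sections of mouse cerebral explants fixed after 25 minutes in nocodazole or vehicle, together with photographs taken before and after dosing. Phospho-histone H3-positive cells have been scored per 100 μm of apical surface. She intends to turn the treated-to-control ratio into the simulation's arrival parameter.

The ratio reflects tissue shape as well as cell behavior, and the two must be separated first.

Take a stretch of apical surface between two landmarks. Under vehicle it has length L and holds N mitoses, giving density D₀ = 100N/L.

Let the drug multiply the number of mitoses by f. Because microtubules keep progenitors tall and slender, their loss also thins the wall and widens the endfeet, multiplying the length by s. Treated density is then

D₁ = 100fN/(sL) = D₀ × f/s.

With f = 1 and s around 1.2–1.3, density falls by roughly 20% although no mitosis is missing. A model fitted to that ratio would attribute spreading to stalled nuclei. Rearranging gives the quantity she needs:

**f = s × D₁/D₀.**

To obtain it:

1. Trace the apical curve between identical landmarks in each pair of photographs. A window of fixed width cannot reveal lengthening.
2. Calculate s = (treated after/before length) / (vehicle after/before length).
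3. Multiply each treated explant's density by s, average, and divide by the control mean.
4. Resample explants, recalculating s each time, to get an interval for f. Report raw density, s and corrected density alongside it.

This assumes spreading only along the section. Equal spreading perpendicular to it leaves a section of fixed thickness with just 1/s of its former cells, so f = s² × D₁/D₀, which could turn a deficit into an excess. Mean endfoot area, viewed en face with ZO-1 staining, distinguishes these cases by growing about s-fold or s²-fold. Reports of spreading are inconsistent, so she should verify it in this tissue.

Finally, mitoses present equal those initially present, plus entries, minus exits. Nocodazole can slow exits, so f below 1 is compatible with reduced arrival but does not determine its rate. She should use f to constrain the simulated mitotic count and obtain the arrival parameter from live tracking.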